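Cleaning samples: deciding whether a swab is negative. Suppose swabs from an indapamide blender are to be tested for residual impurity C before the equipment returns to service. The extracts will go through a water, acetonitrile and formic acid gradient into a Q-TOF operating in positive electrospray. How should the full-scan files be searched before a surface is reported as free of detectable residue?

Pull two chromatograms from each file, at m/z 147.0917 and 149.1073, starting with windows of ±0.003 Da. The second is the calculated [M+H]⁺, but it can be faint while most of impurity C's signal sits in the first, so a contaminated swab could pass a search for it alone. Inject a newly made standard and measure the ion that follows its main UV peak, choosing by reproducible signal-to-noise in spiked swab extract if both do. The aminoindole degradant shares 147.0917, so report a residue as impurity C only when its retention time matches the standard's.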